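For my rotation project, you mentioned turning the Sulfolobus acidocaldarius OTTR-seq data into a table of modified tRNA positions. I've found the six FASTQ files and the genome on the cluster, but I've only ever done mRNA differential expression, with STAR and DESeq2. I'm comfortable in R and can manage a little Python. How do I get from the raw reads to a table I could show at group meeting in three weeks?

Use tRAX, which handles near-identical tRNA genes and reports mismatches by position. Those mismatches are your modification signal.

In week one, confirm the sample identities, adapters and UMI layout with whoever made the libraries. Trim with cutadapt, build the reference from the genome and GtRNAdb annotations, and get one sample working.

In week two, run all six. In R, plot mismatch rates by reference base, since G and C have higher background. Start by keeping positions with at least 100 reads, adjusted p < 0.05 against that base's background, and mismatch above 10% for G/C or 5% for A/U across replicates. List weaker significant sites separately. Expect signals around 26, 37 and 57 or 58, and inspect surprises in IGV for mismapping.

In week three, make a heatmap and a table of tRNA, standard position, reference base, coverage, mismatch rate and likely modification. Call them candidates, and mention that many modifications leave no signal. If installation takes more than a day, ask the cluster staff.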